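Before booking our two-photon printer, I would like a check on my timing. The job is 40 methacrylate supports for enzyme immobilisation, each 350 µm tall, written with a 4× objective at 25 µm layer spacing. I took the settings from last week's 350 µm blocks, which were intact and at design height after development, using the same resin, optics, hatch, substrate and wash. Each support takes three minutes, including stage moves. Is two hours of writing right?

Best answer: Yes, 40 supports at three minutes each take two hours, plus setup and development.

An estimate like this can collapse when the spacing comes from the height of one layer, because stacks may need layers several times closer to survive the solvent. Your spacing comes from developed blocks of the full height, made under production conditions, so you already know that the layers hold together. There is no reason to tighten it or recalibrate. Book the slot, keep your settings, and inspect the finished supports as usual.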